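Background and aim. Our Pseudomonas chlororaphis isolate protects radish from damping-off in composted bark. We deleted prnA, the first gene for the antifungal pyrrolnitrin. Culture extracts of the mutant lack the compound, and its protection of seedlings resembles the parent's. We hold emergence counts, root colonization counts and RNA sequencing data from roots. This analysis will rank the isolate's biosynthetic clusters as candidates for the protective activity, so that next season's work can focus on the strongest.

The natural first move would be to exclude pyrrolnitrin and rank the remaining clusters by expression. That could discard the right answer, because the prnA mutant keeps the later enzymes and might finish an intermediate released by compost organisms. Ranking will therefore follow these steps.

1. We will delete prnD, which encodes the final step, in frame in the parent. We will compare protection and colonization by the parent and both mutants in unsterilized bark.
2. We will culture all three with and without aminopyrrolnitrin, the PrnD substrate, at a dose inactive alone. We will measure inhibition and assay pyrrolnitrin by HPLC, including solvent and intermediate-only controls.
3. If only the prnD mutant protects less, and feeding restores production in the prnA mutant but not the prnD mutant, pyrrolnitrin will rank first. Confirmation will require complementation and assays of intermediate and product in bark.
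4. If neither deletion weakens protection, we will treat pyrrolnitrin as probably dispensable here and rank the other clusters.

Outside supply is untested in this system. Until these results arrive, we will record prnA as dispensable and pyrrolnitrin as unresolved.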